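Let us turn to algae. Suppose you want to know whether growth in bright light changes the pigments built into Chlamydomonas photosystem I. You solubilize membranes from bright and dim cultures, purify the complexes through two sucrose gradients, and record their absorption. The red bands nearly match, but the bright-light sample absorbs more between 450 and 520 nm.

Notice that these complexes came from separate membranes, probably with different carotenoid loads. Loose carotenoid can survive two gradients unequally, and subtraction makes it look built in. So give both samples another gentle gradient, side by side, and collect matching bands. Scale the spectra to chlorophyll using their 550–750 nm areas, then overlay bright minus dim from before and after. Only features that persist are candidates for integral pigments. This check is not established for algae, so verify that the red difference stays constant. Report both stages, because weakly held pigment may matter biologically.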